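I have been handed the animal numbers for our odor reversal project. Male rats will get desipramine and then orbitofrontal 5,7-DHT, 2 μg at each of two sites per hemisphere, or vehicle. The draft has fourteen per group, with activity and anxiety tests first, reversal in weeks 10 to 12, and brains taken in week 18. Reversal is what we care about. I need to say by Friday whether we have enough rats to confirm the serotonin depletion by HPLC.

My first instinct is to put an 80% depletion into a power calculation and declare fourteen ample. But that figure belongs to week 3, and our brains come out in week 18. Local infusion mostly spares the raphe neurons, and their axons probably grow back. Past three months I should expect orbitofrontal serotonin near 100% of sham. I could hope for a partial deficit with a medial prefrontal lesion, but here there may be nothing to detect.

Could I just assume a smaller effect? For 80% power at two-sided 0.05, n per group is about 16 × (SD/difference)² + 1. With a placeholder SD of 35 percentage points, a 10-point residual needs 197 rats per group. If the residual is zero, no number helps.

What I need is earlier tissue. Counting from surgery, I also see that reversal comes too late for a null result to be interpretable. I will move it to week 3 and request a separate cohort, identically infused and with its own shams, for collection on the day reversal starts. An 80-point difference gives just over four, so I round to five and ask for six per group to cover losses. I must check that SD against our assay records. Claiming depletion throughout reversal will require another collection in week 5.

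For selectivity, I want noradrenaline, dopamine and adjacent cortex, all tested as raw concentrations against shams. I won't normalize to medial prefrontal tissue, whose serotonin can rise after this lesion.

Week 18 then describes recovery, and no rat gets excluded for a normal value. I should admit that the extra cohort validates our procedure without confirming each tested rat's lesion.

The evidence on timing is thin, leaves room for a modest lasting deficit and gives me no curve to interpolate. If we change the dose, I will pilot it first.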